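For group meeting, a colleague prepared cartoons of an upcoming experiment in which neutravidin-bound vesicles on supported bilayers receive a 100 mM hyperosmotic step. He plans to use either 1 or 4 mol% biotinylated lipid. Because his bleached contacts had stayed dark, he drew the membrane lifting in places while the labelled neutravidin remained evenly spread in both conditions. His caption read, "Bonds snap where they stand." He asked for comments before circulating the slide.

Both cartoons need dark holes. Absent recovery shows only that thermal motion is too weak to rearrange the bonds. A growing blister stretches them and propels them, unbroken, toward places where the membranes remain close. This happens even near saturation, and 100 mM should be enough to open blisters.

Redraw the 4 mol% contact with small, closely spaced holes around a mostly intact centre. Give the 1 mol% contact larger holes reaching farther inward. Hole size scales as √(αz/K), for Darcy water mobility α, gap height z and membrane permeability K, and crowding lowers α. Treat this as a qualitative guide. Omit bright rims, expand each patch by roughly the blister area, and keep the remaining brightness about the same.

Change the caption to predict early displacement, and test it, since the evidence for conservation is modest. Image both lipid and linker from the first seconds, match domes to holes, and integrate background-subtracted linker signal across the adhered area. Reserve "snap" for losses beyond photobleaching, which may occur minutes later.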